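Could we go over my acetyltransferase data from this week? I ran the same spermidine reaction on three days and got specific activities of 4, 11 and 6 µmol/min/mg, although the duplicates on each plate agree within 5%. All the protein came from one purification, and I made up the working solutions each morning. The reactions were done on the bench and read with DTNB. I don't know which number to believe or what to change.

I wouldn't trust any one value yet, so for now report 7 ± 3.6 µmol/min/mg (mean and SD). Tight duplicates point to something shared by each day's reactions, and I'd suspect these, in order:

1. The enzyme dilution may vary through small-volume pipetting, adsorption or decay. Use single-use aliquots, mix and spin after thawing, and check A280. Transfer at least 5 µL per step into low-binding tubes with 0.01% Tween 20, just before use.
2. Other working solutions may differ. Freeze single-use substrate aliquots, measure acetyl-CoA by A260, and check the final pH, especially with spermidine free base. High no-enzyme blanks suggest hydrolysed acetyl-CoA or thiol contamination.
3. Temperature and timing may drift, although the bench alone is unlikely to explain nearly threefold. Equilibrate reagents in a 25 °C block and take several time points, staying below 10% conversion.

Compare your three days' raw blanks and dilution arithmetic first. Then run three independent enzyme dilutions against one substrate mix, immediately and again two hours later. Disagreement between dilutions implicates their preparation, while a shared decline suggests instability. If all agree, test independently made substrate mixes with one enzyme dilution.

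If your enzyme is a SpeG, all three values could be low, because prior exposure to polyamine can activate some of these enzymes. To check, make a fourth dilution with spermidine present throughout, preincubate at the same final concentration and start with acetyl-CoA. Adopt that routine if the rate rises.

Once the variation is fixed, repeat on three days with a fresh cysteine standard curve on each plate. Agreement within about 15% is good enough to average.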